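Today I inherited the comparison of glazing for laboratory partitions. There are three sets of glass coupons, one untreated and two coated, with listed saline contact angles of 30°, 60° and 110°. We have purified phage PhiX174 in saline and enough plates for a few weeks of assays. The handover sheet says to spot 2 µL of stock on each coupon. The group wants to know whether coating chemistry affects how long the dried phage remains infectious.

Those angles mean my drops will cover quite different areas. With r³ = 3V sin³θ / [π(2 − 3cosθ + cos³θ)] and area = πr², 2 µL gives roughly 8.7, 5 and 2.1 mm². I will verify that with scaled photographs on cleaned coupons.

My first instinct is to note the footprints and time the drying. But that would leave the most repellent coating with about four times as much phage per wetted area as bare glass. Crowded deposits remain detectable longer, so I could credit chemistry with something that drop shape did. I need to control concentration × volume / wetted area.

I will aim for 10⁵ PFU/mm², provided that starts everything several logs above detection. My first choice is an equal dose and volume inside equal marked circles, but saline may pull back at 110°. If it retracts or escapes, I will use free drops with concentration = target density × footprint / volume. That means 8.7 × 10⁵, 5 × 10⁵ and 2.1 × 10⁵ PFU per drop. I must then report those doses and their drying times, since I cannot fully disentangle drying speed from density.

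Each surface also gets a series at 10⁴ PFU/mm², which will show how strong the density effect is here. The evidence for matching is narrow, so on bare glass I will check that twice the dose over twice the area gives similar survival.

With temperature and humidity fixed, I will sample from deposition until plaques disappear. I will fit log titer against log time, without time zero and with curvature allowed, and estimate when each fit reaches one common detection limit, with confidence intervals.

Finally, I will plot log survival time against log density. If the surfaces share a curve, density is probably explanation enough. If they separate at equal density, I have a reason to investigate the coatings.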